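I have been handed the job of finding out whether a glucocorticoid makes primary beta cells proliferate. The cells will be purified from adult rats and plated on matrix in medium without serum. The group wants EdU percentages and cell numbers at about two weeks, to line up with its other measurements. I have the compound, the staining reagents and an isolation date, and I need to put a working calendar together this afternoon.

Most people would let the cells settle for a week or so and treat for the last few days. If I did that, I could not interpret a negative. These cells can stop responding to glucocorticoids by day 6, and a viability stain would give me no warning because they stay alive.

So my calendar starts at seeding. On day 1, I will take a baseline live count and add test compound, vehicle or 1 µM methylprednisolone as the positive control. Day 3 is my deadline. The evidence for this window is thin, and I have none for days 4 and 5.

Will the effect be spent by day 14? It should not be, since continued exposure keeps bringing cells into cycle for about two weeks. I will refresh medium and drug every three days and add 10 µM EdU on days 11–14. Then I will count whole parallel wells with Hoechst and propidium iodide, dividing by vehicle and baseline counts. The positive control should give roughly half again as many cells.

If dosing slips and nothing happens, I will call it inconclusive and repeat with early and delayed starts from one preparation, using equal exposure and labeling times and age-matched vehicles.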